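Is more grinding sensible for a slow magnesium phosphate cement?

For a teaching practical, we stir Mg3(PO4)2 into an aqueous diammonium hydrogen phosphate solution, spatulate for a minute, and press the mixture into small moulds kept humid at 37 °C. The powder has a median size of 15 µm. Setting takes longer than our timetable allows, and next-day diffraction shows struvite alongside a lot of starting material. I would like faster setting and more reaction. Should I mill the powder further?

Rejecting finer powder for fear of losing struvite would misapply a warning about a different kind of cement. That problem arises in water-free glycerol pastes, where water must seep in after placement. Fines apparently hinder its entry and favour dittmarite, which needs less crystal water. You stir your powder into an aqueous solution, so water surrounds the grains from the outset. Milling is the normal next step, because more surface area generally speeds dissolution and setting.

1. Keep some of the present powder as a reference. Mill other portions for increasing times, aiming, for example, at medians near 10 and 5 µm.
2. Check the sizes by laser diffraction in isopropanol. Milling time alone is unreliable because particles can agglomerate.
3. Mix each powder with the same solution concentration, powder-to-liquid ratio and mixing time. Prepare at least three specimens of each and cure them identically.
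4. Measure setting time with a Gillmore or Vicat needle. Note workability and temperature too, since fine powder can stiffen the mix and release heat faster.
5. Collect diffraction patterns at the same age and quantify all crystalline phases by Rietveld refinement.
6. Divide each weight fraction by its molar mass. Calculate conversion as P/(P + 3R), where P is the moles of struvite plus any newberyite or dittmarite, and R is the moles of residual Mg3(PO4)2. The factor of three accounts for its three magnesium atoms. This avoids mistaking dilution by bound water for reaction, although it ignores amorphous material, which long milling can create.
7. Choose the shortest milling time that meets your timetable and conversion target while leaving students time to fill their moulds.

Some starting powder will probably remain at any size, because the solution supplies a limited amount of ammonium phosphate. If conversion levels off, check the reactant balance before grinding further.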